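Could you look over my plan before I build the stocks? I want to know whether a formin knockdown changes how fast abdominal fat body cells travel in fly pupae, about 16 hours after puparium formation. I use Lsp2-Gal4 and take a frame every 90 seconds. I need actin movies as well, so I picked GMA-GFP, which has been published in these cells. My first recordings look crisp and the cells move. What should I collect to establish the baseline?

Movies like yours come from cells making a protein that binds the very actin that propels them, so each speed includes any effect of that protein. GMA-GFP perturbs speed in this system even though the actin looks unremarkable. Publication and crisp recordings therefore offer no assurance. Utrophin-GFP slows the cells too, and visibly distorts their actin. Build your stocks around LifeAct-GFP, which does not shift speed significantly, and proceed as follows.

1. Prepare Lsp2-Gal4 pupae expressing nuclear mCherry alone or together with LifeAct-GFP, starting with 20 of each.
2. Record the abdomen for three hours at low magnification, keeping your stage and interval.
3. Track nuclei in Z projections, fix errors and discard tracks under 90 minutes.
4. Average path length over duration within each pupa. Controls should run near 2.3 µm/min.
5. Compute (reporter speed / control speed) − 1, with a confidence interval across pupae. It should be small beside the formin effect you hope to detect.
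6. Confirm rear-peaking waves and a shifting, partial cortical meshwork by confocal, every 30 seconds for 20 minutes.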